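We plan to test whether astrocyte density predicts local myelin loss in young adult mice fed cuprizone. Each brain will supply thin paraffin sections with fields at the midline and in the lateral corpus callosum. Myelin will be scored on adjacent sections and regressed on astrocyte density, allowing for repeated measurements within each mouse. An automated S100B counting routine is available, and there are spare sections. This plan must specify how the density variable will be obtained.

The usual approach would be to count S100B everywhere, but it can miss a third or more of GFAP-positive cells laterally while labeling nearly all of them at the midline. That uneven coverage could create or hide an association with myelin loss, however accurate the segmentation. We will therefore stain for GFAP at 1:200 to detect the missed cells, and count fixed midline and lateral positions separately. Because GFAP's own lateral coverage is not established, the predictor will be reported as GFAP-positive cell density, and the regression will be run for each subregion.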